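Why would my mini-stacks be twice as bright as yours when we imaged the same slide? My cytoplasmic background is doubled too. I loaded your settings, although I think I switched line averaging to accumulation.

The switch to accumulation almost certainly explains it. Averaging scans each line several times and reports the mean, whereas accumulation reports the sum, so two passes give twice the pixel value. That doubles mini-stacks and cytoplasmic background alike, just as you see.

To confirm, open the metadata for both files and compare the line mode and number of passes. If yours shows two accumulations and mine shows averaging, you have your answer. You can also image one field both ways, which should reproduce the twofold difference.

You probably don't need to reimage, but check these points before combining our data:

- Look for saturated pixels in your brightest mini-stacks, since summing can hit the top of the range, such as 255 in an 8-bit image. Clipped values can't be recovered, so those fields would need repeating.
- If nothing is clipped, subtract the detector offset, measured with the laser off in each mode, and divide your values by the number of accumulations. Convert copies to 32-bit first to avoid rounding.
- Apply any fixed intensity threshold after rescaling, or your spots will come out larger and more numerous than mine.

As a final check, our ratios of mini-stack to cytoplasmic intensity should agree once the offset is removed. With the same number of passes, both modes collect the same light, so your brighter images have essentially the same signal-to-noise ratio as mine.

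If the metadata show that we both used averaging, compare detector gain, laser power and bit depth, since loading settings doesn't always restore everything. If those match too, a bead slide will show whether the microscope's output has changed between sessions.

For the next session, switch back to averaging so that our numbers compare directly.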